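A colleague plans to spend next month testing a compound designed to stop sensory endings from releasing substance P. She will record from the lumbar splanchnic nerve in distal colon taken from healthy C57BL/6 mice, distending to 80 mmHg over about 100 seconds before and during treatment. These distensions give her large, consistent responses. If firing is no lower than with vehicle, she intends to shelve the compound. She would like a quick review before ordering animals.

The preparation is suitable, but the stopping rule could discard a working compound. In mouse colon, firing on this short ramp is not detectably lowered by 10 µM aprepitant, which blocks the NK1 receptor for substance P, or by 100 µM cromolyn, which inhibits chemically evoked release of the peptide. When the colon is filled slowly to 120 mmHg, either drug takes about a third off the overall response.

Her consistent responses show that the recording is sound. They don't show that substance P helps to produce them, and where blocking its receptor does nothing, a release inhibitor's failure says little.

I recommend this replacement:

1. Add atropine and nifedipine, each at 10 µM, to suppress contractions.
2. Close the outflow and fill at 1 mL/h from 0 to 40 mmHg. Do this twice to obtain reference responses.
3. Give each preparation one treatment: her compound, vehicle or 10 µM aprepitant. Keep it present throughout the test. The aprepitant group shows whether the experiment can detect NK1-dependent firing.
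4. Deliver a single ramp from 0 to 120 mmHg at 1 mL/h, allowing roughly 6-10 minutes.
5. Subtract baseline firing, express the remainder as a percentage of the second reference peak, and compare the groups by area under the pressure-response curve.

Step 4 is the change that matters most. A short ramp probably finishes before much substance P has been released, but the difference could instead come from the higher pressure. She should therefore neither speed up the pump nor stop at 80 mmHg.

She should also expect plenty of firing to remain, even with aprepitant, so a partial reduction is no reason for disappointment. My recommendation is to order enough animals for all three groups and decide the compound's future from the slow ramp.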